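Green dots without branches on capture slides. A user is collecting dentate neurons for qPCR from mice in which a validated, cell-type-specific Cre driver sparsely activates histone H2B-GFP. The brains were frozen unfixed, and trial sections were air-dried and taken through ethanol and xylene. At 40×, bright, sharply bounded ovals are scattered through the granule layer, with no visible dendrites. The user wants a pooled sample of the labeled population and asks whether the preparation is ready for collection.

**Assessment.** Yes, it is ready. Trouble arises when a reporter is soluble, because it apparently leaks through damaged membranes as unfixed sections thaw and dry. H2B-GFP is bound in chromatin, so bright ovals without branches are exactly what it should show.

If cells had to be distinguished by shape, you would need a multipass transmembrane fusion such as eNpHR3.0-YFP or ChR2-YFP, which outlines dendrites after this processing. If you were locating somata with soluble tdTomato or EGFP, you would pilot fresh embedding and keeping sections frozen until rapid dehydration. Here the label has survived and the driver identifies the population, so neither change is needed.

**Procedure.**

1. Cut 10–12 µm sections under RNase-free conditions and let them air-dry for five minutes.
2. Just before capture, immerse each slide for 30 seconds each in 75%, 95% and 100% ethanol, followed by one minute in xylene.
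3. Locate well-separated green nuclei at about 40×. Capture the soma around each one promptly, before the fluorescence fades.
4. Gather 100–300 somata per sample, allowing for roughly 2–3 pg of RNA from each.
5. Collect unlabeled neighbors separately as a control.
6. Lyse every batch within about an hour, and combine each sample's lysates on one extraction column.
7. Amplify the RNA with a low-input kit and run the qPCR.

**Checks.** Compare reporter mRNA between labeled cells and their neighbors. Enrichment of around tenfold is a reasonable aim, but expect some contamination because somata overlap within a section. Confirm the population with cell-type markers. Assess RNA integrity on a separate pool of several thousand cells processed in the same way, since a few hundred yield too little to measure.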